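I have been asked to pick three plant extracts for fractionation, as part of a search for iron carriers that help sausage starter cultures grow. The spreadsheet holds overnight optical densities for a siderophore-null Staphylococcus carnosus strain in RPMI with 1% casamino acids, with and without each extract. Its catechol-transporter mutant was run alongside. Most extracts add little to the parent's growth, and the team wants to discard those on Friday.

My ranking depends on what the untreated wells contained. Casamino acids can carry catechol-like compounds that deliver iron through the catechol transporter. If the parent was already supplied, a good extract could look useless. I will see whether the untreated parent outgrew the untreated mutant, and ask that nothing be discarded yet.

The evidence comes from only two staphylococcal species, so I need my own check. I will grow both strains, washed and without extract, with and without casamino acids, each with and without 20 µM FeCl₃. If the supplement favors the parent and iron closes the gap, I will suspect a hidden carrier and confirm by complementation.

In that case I will rescreen in plain RPMI, adding purified amino acids only if yield is poor even with iron. Both strains must grow poorly unaided and well with iron, and a known catechol must rescue only the parent. Then I can rank extracts by blank-corrected OD with extract minus OD without, favoring gains that shrink in the mutant and return on complementation.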